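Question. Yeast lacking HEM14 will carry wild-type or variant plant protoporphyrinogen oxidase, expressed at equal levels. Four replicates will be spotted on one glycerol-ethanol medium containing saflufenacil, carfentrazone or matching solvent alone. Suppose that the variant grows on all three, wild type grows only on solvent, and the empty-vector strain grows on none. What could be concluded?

Model answer. Two chemicals share one medium, an arrangement that can make a candidate look ineffective by placing it outside its working range. In this assay, saflufenacil favours pH 3 and carfentrazone pH 6, so a common pH can leave one too weak to stop sensitive yeast. Growth would then be mistaken for resistance.

That error requires a herbicide plate on which sensitive yeast can grow, and here there is none. Both compounds suppress wild type, so both work at the chosen pH and doses. The controls also show that the medium permits growth and that growth needs the plant enzyme.

Separate media are unnecessary. Report that the variant confers resistance to both herbicides in yeast at the doses tested.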